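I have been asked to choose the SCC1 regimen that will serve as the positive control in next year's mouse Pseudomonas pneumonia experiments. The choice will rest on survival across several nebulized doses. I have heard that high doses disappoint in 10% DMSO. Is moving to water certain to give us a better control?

I can't promise that. Benefit does fall with dose in 10% DMSO and holds or rises in water, probably because DMSO interacts with dose. However, cohort and inoculum differences might explain some of water's apparent advantage, and at low doses either vehicle can win. Still, water is workable, and staying in DMSO could make me reject an effective regimen. I will test the doses in sterile water beside an infected water sham, calculate treated minus sham survival, and choose our control from those groups alone.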